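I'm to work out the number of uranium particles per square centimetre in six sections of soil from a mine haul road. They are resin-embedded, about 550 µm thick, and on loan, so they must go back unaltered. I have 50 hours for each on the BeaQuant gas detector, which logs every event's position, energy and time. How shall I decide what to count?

Decay while the later sections wait their turn is no concern, given uranium's half-life.

What bothers me is that the easy method would name each object from its picture alone. In a mixed material, quite different things can make the same picture. Bird pathologists can mistake a vessel full of small parasites for one giant parasite, because the vessel wall looks like a capsule.

What else makes a spot, then? Dust does, and in sections thicker than about 100 µm so can surface air pockets, probably through a buildup and release of charge. Mine are well over that and can't be thinned, so a raw count could overstate the road's contamination. Spectra won't reliably help. Shifting the section would falsely reassure me, because a pocket shifts just as a grain does.

I'll blow off the dust, then judge every spot by its rate through the run, using 25 two-hour bins and keeping the first ones. A particle should be constant within noise. A pocket tends to grow for 4–10 hours and then stop growing, and dust or electronic discharges tend to wane. I'll back this with a chi-square test, pooling bins until the mean exceeds five. My densities will use steady spots only, with probable artifacts, unresolved spots and thickness reported alongside.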